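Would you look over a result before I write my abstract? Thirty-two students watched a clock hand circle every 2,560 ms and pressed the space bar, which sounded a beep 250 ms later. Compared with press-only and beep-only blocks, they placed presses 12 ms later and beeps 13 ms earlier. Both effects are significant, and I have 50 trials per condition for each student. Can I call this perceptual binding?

Not yet. Reporting the wrong event on 5% of trials would shift each mean about 0.05 × 250 = 12.5 ms inward.

Time all reports from the press, without trimming. Fix each student's normal densities from their baselines, moving the beep's 250 ms later. Fit (1 − p) × requested-event density + p × other-event density, sharing p across judgments. Compare its AIC with a no-shift model and causal-inference models, which integrate the times insofar as they seem causally linked. Then check whether your effect survives without the students favoring wrong-event reports.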